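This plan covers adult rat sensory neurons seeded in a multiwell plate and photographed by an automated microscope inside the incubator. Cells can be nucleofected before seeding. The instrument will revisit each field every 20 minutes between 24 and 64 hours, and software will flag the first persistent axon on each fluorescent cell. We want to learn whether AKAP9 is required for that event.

Most people would first express the Golgi-displacing AKAP9 fragment. It suits readouts at 24–36 hours, but later it reduces viability, and the software would count dying neurons as failing to initiate. We will instead deliver BFP-marked Cas9 targeting AKAP9, with membrane GFP, before seeding. Knockout acts quickly enough for this schedule. Because depletion evidence is limited, we will stain spare wells for AKAP9 at 48 hours. For each rat, we will divide initiating neurons by viable, initially axonless neurons, compare against a non-targeting guide, and report deaths separately.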